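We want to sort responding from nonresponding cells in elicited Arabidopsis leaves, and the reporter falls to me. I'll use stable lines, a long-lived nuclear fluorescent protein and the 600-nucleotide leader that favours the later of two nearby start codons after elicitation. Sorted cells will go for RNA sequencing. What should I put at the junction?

Sorting assumes that my negatives will be dark. Yet partial inactivation leaves a residue, and a sensitive readout finds it. Glycoproteins made "sugar-free" with periodate retain some sugars, and can still bind sugar receptors.

Merely shifting the first start out of frame would be my periodate. Some ribosomes would probably run on to the second, fluorescent protein would accumulate, and I'd collect resting cells as responders.

With this leader, quiet cells take both a strong Kozak context at the first start and about 15 added nucleotides between the starts. One without the other still glows, and together they remain inducible. I'll put both into the intact leader along with the frameshift, then check mock tissue by immunoblot and cytometry before drawing gates.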